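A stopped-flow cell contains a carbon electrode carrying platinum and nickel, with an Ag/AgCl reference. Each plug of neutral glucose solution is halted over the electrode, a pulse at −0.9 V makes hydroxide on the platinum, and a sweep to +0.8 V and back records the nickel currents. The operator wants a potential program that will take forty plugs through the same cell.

Each sweep makes NiOOH, which converts glucose to gluconolactone. Hydrolysis gives anionic gluconate, which plausibly binds oxidized nickel, so later plugs read low. Cleaning should therefore favor release from nickel. Oxidative cleaning suits platinum, but here even 0 to +0.2 V worsens reuse. Nor does the −0.9 V pulse prevent the decline.

This leads to a gentle step: after each sweep, hold −0.2 V for 60 s, then restart the pump. Few settings have been explored, so compare raw-current drift on your highest standard with no hold and with nearby potentials.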